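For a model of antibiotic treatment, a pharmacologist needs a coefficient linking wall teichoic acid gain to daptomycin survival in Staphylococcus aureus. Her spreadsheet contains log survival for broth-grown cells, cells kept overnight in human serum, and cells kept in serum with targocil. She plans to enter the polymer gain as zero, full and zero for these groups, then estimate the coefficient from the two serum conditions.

Polymer gain in drug-treated, non-multiplying cells can remain substantial at doses far above the broth MIC. Targocil, an export inhibitor, can leave D-alanylated teichoic acid elevated in serum even at 128 µg/ml.

Let r be the fraction of the gain remaining. Assume for simplicity that log survival is a + br, with other wall changes held constant. Untreated serum cells have r = 1, so the difference between the serum groups is D = b(1 − r). Entering zero for r therefore shrinks the estimated coefficient. As r approaches one, D vanishes however large b is, and dividing by 1 − r mostly amplifies noise.

She needs a measured r near zero. She should compare targocil with sublethal tarocin A1 and tunicamycin, given separately, starting at 64 and 128 µg/ml. These first-step inhibitors can prevent the gain, but the evidence is too narrow to skip checking. From equal cell numbers, she should quantify polymer and D-alanine and calculate r = (treated − broth)/(serum − broth) for each. Then she can fit b, provided both inhibitors agree, peptidoglycan is unaffected and every challenge took place in serum.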